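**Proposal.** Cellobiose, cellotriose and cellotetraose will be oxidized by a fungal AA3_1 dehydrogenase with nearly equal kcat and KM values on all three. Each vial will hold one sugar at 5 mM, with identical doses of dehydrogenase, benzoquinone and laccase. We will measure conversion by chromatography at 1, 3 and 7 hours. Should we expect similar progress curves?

**Review.** Constants from brief assays are being used to forecast a longer conversion across several chain lengths. Such forecasts can fail when substrates share the enzyme, a condition that individual assays leave untested. In mixtures, an AA3_1 dehydrogenase can take cellotetraose first despite nearly equal efficiencies, and the reason is unknown.

That discrepancy, however, concerns chains of different lengths reacting together. Each of these vials contains a single sugar, and even the enzyme that shows the bias converts these three similarly when they are kept apart. Concentrations and enzyme doses are matched too. Expect similar curves, report them as single-substrate conversions, and run the experiment as written.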